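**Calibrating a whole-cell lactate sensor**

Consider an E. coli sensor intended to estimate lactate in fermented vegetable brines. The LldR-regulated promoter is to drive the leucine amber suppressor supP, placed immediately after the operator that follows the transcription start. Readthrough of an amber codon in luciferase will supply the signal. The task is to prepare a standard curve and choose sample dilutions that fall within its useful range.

A standard curve requires that induction yield working tRNA, and this layout fails that requirement. It is tempting to expect RNase P to treat the operator RNA like any natural leader. In practice, joining supP directly to this operator can eliminate suppression even when the promoter and gene are both correct. No choice of dilution repairs that loss.

The cassette should instead run promoter, operator, hammerhead ribozyme, tRNA. Make the hammerhead's 5′ arm the reverse complement of the opening bases of supP, with cleavage directly before the first nucleotide of the mature tRNA. This arrangement restores inducible readthrough. The reason is unsettled: cleavage may remove a disabling extension, or the folded ribozyme may help more RNA accumulate. Placing a natural leader after the operator has no comparable record of success.

With the ribozyme installed, confirm that lactate raises light output above that of a strain lacking the suppressor. Then measure luminescence per optical density across lactate standards in a matched medium, including a lactate-free sample to establish leak. Dilute each brine so that it reads on the rising part of that curve.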